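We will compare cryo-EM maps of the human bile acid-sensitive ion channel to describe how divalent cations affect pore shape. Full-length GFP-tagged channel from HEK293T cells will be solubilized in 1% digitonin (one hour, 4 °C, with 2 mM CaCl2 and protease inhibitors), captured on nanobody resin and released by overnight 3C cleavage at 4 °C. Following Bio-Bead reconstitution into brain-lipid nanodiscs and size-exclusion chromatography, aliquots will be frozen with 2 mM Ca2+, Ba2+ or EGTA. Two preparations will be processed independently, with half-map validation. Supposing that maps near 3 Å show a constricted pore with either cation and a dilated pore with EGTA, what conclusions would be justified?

Let's start with what this preparation relies on. Digitonin extraction suits eukaryotic membrane proteins whose subunits stay together when much of their lipid is replaced. Here we have a trimer with a large, disulfide-stabilised extracellular domain, from a family whose members tolerate mild detergents. We keep it cold, extract it with calcium and return it to lipid, so nothing marks it as a poor candidate.

Could we nevertheless have damaged it irreversibly? To explain our maps, that damage would have to leave a protein ordered to 3 Å that reproducibly adopts one pore shape with either cation and another with EGTA. All aliquots share the same detergent history, so that history alone cannot produce the difference. We would expect a damaged channel to be disordered or stuck. Instead, it responds in the direction expected from the known inhibition of this channel by extracellular divalents, making serious damage unlikely.

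We should also ask whether dilated means conducting. At this resolution we can see helix movements and estimate pore radius, but hydration matters too, and nanodiscs can shift the balance between states. That limits claims about conductance and open probability without undermining the comparison.

We can conclude that Ca2+ and Ba2+ stabilise a constricted pore and that removing divalents favours dilation, supporting inhibition through a conformational change. We can reasonably call the states closed and open-like if their radii agree, leaving actual ion flux to electrophysiology.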